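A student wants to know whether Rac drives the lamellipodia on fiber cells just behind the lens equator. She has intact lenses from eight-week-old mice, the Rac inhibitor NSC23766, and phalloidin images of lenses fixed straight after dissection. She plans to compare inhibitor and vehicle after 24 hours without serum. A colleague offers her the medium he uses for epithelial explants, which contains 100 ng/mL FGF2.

Use 1 ng/mL FGF2 in both groups, preparing new medium for the purpose.

**1. Why should she decline the offered medium?**

It is designed to induce differentiation and supplies about a hundred times what an intact lens needs for maintenance. FGF suppresses Rac-dependent protrusions, and as little as 5–25 ng/mL leaves fewer protrusions and more crowded tips. If her controls lose their lamellipodia, a working inhibitor could appear useless. Leaving FGF2 out produces extra protrusions and distorted packing.

**2. What should go into her wells?**

She should add 10 µL of 1 µg/mL FGF2 to 10 mL of M199 containing 0.1% BSA, glutamine and antimicrobials, then add vehicle or 100 µM NSC23766. Inhibitors also need restraint: expect abnormal fibers at 200 µM. For a myosin follow-up, (S)-nitro-blebbistatin works at 40 µM but distorts fibers at 50 µM.

**3. How can she tell that her baseline is sound?**

The dose guidance is largely qualitative, so she should line up vehicle and fresh images at the fulcrum. Both should have smooth hexagons followed by posterior lamellipodia. Otherwise, she should try 0, 0.5, 1 and 5 ng/mL and keep whichever best resembles fresh tissue.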